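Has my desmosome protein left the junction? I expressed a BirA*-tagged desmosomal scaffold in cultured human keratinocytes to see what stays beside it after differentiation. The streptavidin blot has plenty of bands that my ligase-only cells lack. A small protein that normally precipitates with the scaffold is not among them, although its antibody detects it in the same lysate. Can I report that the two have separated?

You cannot tell yet. Some proteins take biotin so poorly that they stay faint however close the ligase comes. Dictyostelium γ-tubulin does so even as the bait, though your protein needs its own test.

Fuse BirA* to the small protein, confirm its localization, and repeat in differentiated cells with your control. A strong, specific scaffold band supports continued proximity. If the new fusion and its untagged counterpart are faint beside it, you probably have a poor substrate. If the fusion labels itself well, consider abundance or tag position. Two blanks would settle nothing.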